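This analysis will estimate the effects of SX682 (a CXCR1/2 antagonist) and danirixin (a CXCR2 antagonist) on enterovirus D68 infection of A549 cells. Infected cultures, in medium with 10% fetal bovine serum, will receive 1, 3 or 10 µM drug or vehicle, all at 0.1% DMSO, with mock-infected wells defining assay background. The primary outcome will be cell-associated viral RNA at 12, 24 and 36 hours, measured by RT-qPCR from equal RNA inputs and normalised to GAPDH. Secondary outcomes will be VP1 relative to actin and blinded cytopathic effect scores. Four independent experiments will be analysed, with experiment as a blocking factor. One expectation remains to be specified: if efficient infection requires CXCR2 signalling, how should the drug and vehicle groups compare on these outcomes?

The measured RNA begins as inoculum, is amplified inside cells, and then either stays there or leaves in progeny and detached cells. Residual inoculum should be similar across groups and matters little once replication is under way. By 36 hours, vehicle wells may lose their most infected cells, narrowing the difference, but this is unlikely to erase it across the whole time course.

Drug toxicity could also reduce amplification. However, equal RNA input and GAPDH normalisation largely cancel simple cell loss, so the surviving cells would have to be substantially impaired. That is unlikely for two chemically distinct antagonists across 1–10 µM, and marked toxicity would worsen cell damage, whereas protection would lessen it. Serum binding will reduce free drug and may weaken the lowest dose, but the upper doses should retain activity given these compounds' nanomolar receptor potency.

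If efficient infection requires CXCR2 signalling, both drugs should therefore give lower normalised viral RNA, lower VP1 relative to actin and lower cytopathic effect scores than vehicle. Inhibition should increase with dose or reach a plateau, with RNA differences probably clearest around 24 hours and protection from damage clearest later. Mock wells should remain at background.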